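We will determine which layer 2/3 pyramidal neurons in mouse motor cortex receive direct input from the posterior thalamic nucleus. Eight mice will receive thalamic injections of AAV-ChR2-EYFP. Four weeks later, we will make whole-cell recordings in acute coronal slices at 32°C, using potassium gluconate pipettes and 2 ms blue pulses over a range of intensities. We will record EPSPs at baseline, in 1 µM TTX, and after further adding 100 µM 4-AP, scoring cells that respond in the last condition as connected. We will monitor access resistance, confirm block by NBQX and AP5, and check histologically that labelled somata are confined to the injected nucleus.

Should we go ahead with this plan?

The main threat to a claim of direct input is that thalamic axons excite other cortical neurons, which then drive the recorded cell. TTX removes that route, and 4-AP lets ChR2 depolarise terminals enough to release transmitter without spikes. This requires well-expressing terminals close to the recorded cell, and opsin only in the intended pathway. A long-range glutamatergic projection onto cortical pyramidal cells, after four weeks of expression, fits those conditions well. Coronal slicing severs the axons from the thalamus, but their terminals remain excitable by light.

Some AAVs travel retrogradely, and motor cortex projects back to the posterior nucleus, so labelled cortical neurons could supply local synapses that survive TTX. Spread into neighbouring motor thalamus would mislead in a similar way. Both would produce labelled somata outside the injected nucleus, which the planned histology is there to detect. A direct photocurrent in the recorded cell would persist in NBQX and AP5, so that is covered too.

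False negatives remain possible, since slicing removes some dendrites and weak inputs may not recover in 4-AP. The intensity series and baseline recordings should reveal any wholesale failure of rescue, and layer 2/3 cells are compact enough that potassium gluconate is unlikely to hide substantial distal input. Caesium would add little to a yes-or-no score based on EPSPs. Likewise, 4-AP distorts release probability and response size, but the plan makes no claim about natural synaptic strength. The connected fraction will simply be a somewhat conservative estimate, as is usual in slices.

I see no likely failure that the design leaves unaddressed. Go ahead as written.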